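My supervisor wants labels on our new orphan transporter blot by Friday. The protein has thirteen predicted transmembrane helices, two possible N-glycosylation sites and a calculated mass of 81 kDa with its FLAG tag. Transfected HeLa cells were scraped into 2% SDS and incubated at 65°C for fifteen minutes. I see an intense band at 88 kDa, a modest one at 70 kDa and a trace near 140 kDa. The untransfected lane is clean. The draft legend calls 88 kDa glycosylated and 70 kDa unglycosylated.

I cannot approve that legend from this preparation. Helix-rich proteins take up SDS unusually, so even with glycans attached the monomer could run at 70 kDa. They also aggregate when extracted directly in SDS and warmed, and 65°C can be enough to convert most of the protein. The product can be crisp and only about a quarter larger in apparent mass, which fits 88 kDa uncomfortably well. The clean control only tells me that the bands depend on transfection.

The priority is a gently prepared lane next to a harsh one, and that takes two nights.

On Monday I will split one harvest and freeze half. I will freeze-thaw the other half with protease inhibitors and collect membranes at 100,000 g for 30 minutes at 4°C. They will rotate overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside.

On Tuesday I will repeat the spin, mix some supernatant with reducing SDS sample buffer and leave it on the bench overnight, unheated.

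On Wednesday I will treat the frozen half the original way and run the pair together. Any band that harsh treatment builds up at the cost of a lower one is a probable aggregate. I will draw the size cutoff from this gel, since sizes from other proteins may not transfer. As confirmation, I will hold mild extract at 37°C for 0, 0.5, 1.5 and 2.5 hours and look for those bands to increase.

Endo H and PNGase F come after that, on gentle material denatured at 37°C. I need a mock digest because the incubation can itself cause aggregation. Digesting first could fool me, as glycosylated aggregates shift too.

Finally, I will check that the candidate monomer is full length by mass spectrometry or antibodies to each terminus, and compare endogenous protein if available. A smaller band seen mainly from one end may be a cleavage product.

An 88 kDa band that is indifferent to handling may still be a real modified form. Friday's legend will state the extraction conditions and say "putative" wherever checks are unfinished.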